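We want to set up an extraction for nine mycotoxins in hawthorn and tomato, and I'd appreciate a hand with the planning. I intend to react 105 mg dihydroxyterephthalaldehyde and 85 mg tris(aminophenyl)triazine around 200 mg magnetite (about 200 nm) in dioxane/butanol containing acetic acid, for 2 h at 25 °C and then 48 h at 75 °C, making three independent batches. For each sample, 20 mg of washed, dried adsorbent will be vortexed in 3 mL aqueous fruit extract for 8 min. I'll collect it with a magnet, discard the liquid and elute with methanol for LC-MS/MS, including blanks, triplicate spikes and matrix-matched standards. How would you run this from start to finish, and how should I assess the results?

Your quantities give about 0.63 mmol dialdehyde and 0.24 mmol triamine, so the amine limits the coating to roughly 130 mg. Could that impair magnetic collection? The product would still be about 60% magnetite, ample at this particle size, and acetic acid in these solvents should dissolve little of it.

The other consideration is whether the extract lets the toxins bind. Substantial acetonitrile would weaken adsorption, and fruit acidity affects ionisable toxins, but solvent exchange and pH adjustment handle both.

I would go ahead as planned. Sonicate the magnetite with the monomers, add the acid, and run both temperature stages sealed, with shaking or mechanical stirring. Collect magnetically, wash until the washings are colourless and free of monomer, finish with methanol and vacuum dry. Compare the three batches by infrared spectroscopy, powder diffraction and electron microscopy.

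As starting conditions, extract 2 g of homogenate with 10 mL acetonitrile containing 1% formic acid, centrifuge, and account for the fruit's water in the total extract volume. Dry a 3 mL aliquot and redissolve it in 3 mL water containing about 1% acetonitrile, near pH 4. Vortex with 20 mg adsorbent for eight minutes, collect until the liquid is clear, and elute with 3 mL methanol under sonication for about four minutes. Dry, reconstitute in 1 mL of compatible solvent, and centrifuge or use a recovery-checked filter before injection.

For each toxin in each fruit, compare spikes before and after processing for recovery, and post-processing spikes with solvent standards for matrix effects. At three levels, aim for roughly 70 to 120% recovery and relative standard deviations below 20%, including between batches, with clean blanks, matching ion ratios and quantification limits below your decision levels. If a toxin recovers poorly, analyse the supernatant and a second eluate to distinguish weak capture from incomplete release.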